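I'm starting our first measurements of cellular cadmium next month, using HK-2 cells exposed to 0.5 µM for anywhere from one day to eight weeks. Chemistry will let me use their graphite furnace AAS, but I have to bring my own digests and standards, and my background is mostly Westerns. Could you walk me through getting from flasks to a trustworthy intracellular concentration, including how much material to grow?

Grow one T75 per sample, aiming for 2 to 4 million cells, with three independent cultures and matched controls per time point. That should be ample: even 1 fg per cell gives 1 µg/L from 2 million cells in 2 mL, and furnaces typically quantify around 0.1 µg/L. Pilot a one-day exposure first, since that will be your lowest treated sample. Keep the serum lot and time since feeding constant.

At harvest, rinse with PBS, briefly with PBS containing 1 mM EDTA to remove surface cadmium, then with PBS again. Trypsinise, count, record viability and mean diameter, and pellet a known number. Save a washed aliquot for BCA as a backup denominator. Pellets keep at minus 20 °C.

Use colourless polypropylene tubes and tips, as pigments can contain cadmium, and soak tubes overnight in 10% nitric acid before rinsing with ultrapure water. In a fume hood, add 100 µL of concentrated trace-metal nitric acid, leave overnight, then heat loosely capped at 80 °C for two hours. If residue remains, cool, add 50 µL of 30% hydrogen peroxide and rewarm. Make up to 2 mL with ultrapure water. Cadmium is carcinogenic, so collect all waste.

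Dilute a certified standard to about 0.1 to 2 µg/L in matching acid, and expect to dilute later samples considerably. Read at 228.8 nm with background correction, asking chemistry for their matrix modifier and furnace programme, because cadmium volatilises easily. Bring three process blanks and a pellet spiked before digestion, and reread a standard every ten samples. Aim for 85 to 115% recovery. If a spike added after digestion also reads low, dilute further or use standard additions.

Multiply the blank-corrected concentration by digest volume and any dilution, and report ng per million cells. For molarity, divide by 112.4 g/mol and cell volume: 1 ng per million 2 pL cells is about 4.4 µM. That represents total cadmium, mostly protein-bound.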